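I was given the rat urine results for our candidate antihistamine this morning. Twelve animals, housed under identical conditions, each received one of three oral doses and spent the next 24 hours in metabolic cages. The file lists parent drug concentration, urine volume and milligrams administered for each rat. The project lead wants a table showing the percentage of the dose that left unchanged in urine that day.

Ordinarily I would multiply concentration by volume, which has the drawback of importing collection error. That matters when choosing a marker to track dose in uniformly housed rats, because full-day urine may have little dilution left to remove and the correlation can get worse.

But this table asks what fraction of the dose was excreted. That requires an amount, whatever happens to R². I will multiply as usual, convert to milligrams, divide by each rat's administered dose and multiply by 100, then summarize by group.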